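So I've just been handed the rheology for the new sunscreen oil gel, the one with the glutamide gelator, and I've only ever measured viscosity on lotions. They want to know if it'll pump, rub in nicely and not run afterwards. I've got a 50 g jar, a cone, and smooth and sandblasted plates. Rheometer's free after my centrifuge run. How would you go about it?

I'd run three tests: a stress ramp for pump start-up, a flow curve for pumping and rubbing, and a recovery test for running. Use the sandblasted plates, because oil gels tend to slip on smooth metal and give a falsely low yield stress. A 25 mm plate at a 1 mm gap takes about 0.5 mL, so you have plenty for triplicates.

Lift the gel from the jar without stirring, close the gap slowly, trim and rest it for ten minutes. Use a fresh loading for each test, since glutamide networks can rebuild slowly or incompletely. If you can, run a product they already like alongside it, as that gives your numbers a target.

For pumping, ramp stress logarithmically from about 1 to 1,000 Pa at 25 °C, stopping once it flows. The yield stress is where strain turns sharply upwards. A high value warns that the gel may not feed into the pump.

Next, measure viscosity from 0.1 to 1,000 s⁻¹, much as for a lotion. The values from 10 to 100 s⁻¹ are a rough guide to pumping, and those near 1,000 s⁻¹, repeated at 32 °C, to rubbing. If gel escapes from the edge, discard those points and try a 0.5 mm gap. The cone is an option at high rates if there are no coarse particles.

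For running, work at 32 °C and apply 0.1 s⁻¹ for one minute, 500 s⁻¹ for 30 seconds, then 0.1 s⁻¹ for ten minutes. Compare the viscosity regained in the first minute with your benchmark. Do this test first if time is short, because poor recovery is the likeliest weakness.

While the centrifuge runs, put some through the intended pump onto a slide and stand it upright somewhere near skin temperature. Look for sliding and oil bleeding, and try the pump again tomorrow to check that it restarts. Skin feel will still need a hands-on comparison.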